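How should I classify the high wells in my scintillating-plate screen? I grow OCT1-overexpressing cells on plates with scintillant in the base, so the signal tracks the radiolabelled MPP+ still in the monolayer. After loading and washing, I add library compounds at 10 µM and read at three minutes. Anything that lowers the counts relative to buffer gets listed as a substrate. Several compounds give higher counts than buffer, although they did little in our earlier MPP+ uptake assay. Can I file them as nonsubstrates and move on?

Keep them on your candidate list. Your rule assumes that substrates always accelerate release, but an OCT1 substrate can also hold the probe in, possibly by accumulating and blocking export from inside. Retention can roughly double within two minutes at concentrations well below the uptake Km. A weak effect on uptake is no reassurance, because the two directions can respond differently.

The decisive test is direct uptake. Incubate OCT1 and empty-vector cells with each compound and quantify it in lysates by LC-MS/MS. Reproducibly greater accumulation with OCT1 supports calling it a substrate. Do this for compounds that matched buffer too, before calling them negative.

Next, confirm the high counts. Load both lines for 60 minutes, wash twice, and add compound or buffer. Read at zero, 30 seconds, and 2, 5 and 10 minutes, and calculate compound-to-buffer ratios. A ratio that starts at one and rises only in OCT1 cells indicates inhibited OCT1 efflux. One that starts high suggests uneven loading.

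Don't use twofold as a cutoff. Evidence for that size is narrow, and it will vary with the pair and expression level.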